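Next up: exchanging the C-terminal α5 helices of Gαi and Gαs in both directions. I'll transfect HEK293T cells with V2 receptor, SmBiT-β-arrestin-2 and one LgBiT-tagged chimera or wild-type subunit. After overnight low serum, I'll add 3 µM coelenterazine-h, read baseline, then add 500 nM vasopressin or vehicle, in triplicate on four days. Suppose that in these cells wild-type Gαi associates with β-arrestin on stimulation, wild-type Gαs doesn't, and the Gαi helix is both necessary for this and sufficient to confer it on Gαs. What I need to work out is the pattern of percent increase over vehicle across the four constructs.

Light should rise when vasopressin brings the LgBiT-tagged subunit close to SmBiT-β-arrestin-2. If the Gαi helix is necessary, replacing it removes that rise, and if it is sufficient, transplanting it gives Gαs a rise.

I wonder whether a chimera could simply be misfolded. To erase the response, the swap would have to disable most of the protein, but Gα subunits generally tolerate C-terminal exchanges, which are routinely used to redirect receptor coupling. A broken protein also would not readily explain an agonist-dependent gain in the Gαs chimera. Checking expression and receptor coupling of the Gαi chimera would strengthen its negative result, but I see no reason to change the prediction.

Could different expression levels distort the percentages? Comparing each construct with its own vehicle removes much of that variation. Different basal complementation could still alter the heights of the responses, but is unlikely to change which constructs respond.

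I therefore expect a clear percent increase for wild-type Gαi and for Gαs carrying the Gαi helix, and approximately zero for wild-type Gαs and for Gαi carrying the Gαs helix. The response follows the helix, although the two positive constructs need not rise equally.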